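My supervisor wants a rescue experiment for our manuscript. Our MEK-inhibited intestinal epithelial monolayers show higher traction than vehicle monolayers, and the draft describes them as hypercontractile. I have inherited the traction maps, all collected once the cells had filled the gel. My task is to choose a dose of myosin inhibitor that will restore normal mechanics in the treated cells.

Before titrating anything, I should establish what needs rescuing. The gap could arise because vehicle cells relax on reaching confluence and treated cells do not. That relaxation can approach threefold, enough for the same treated cells to be the weaker group at 80% coverage. A myosin inhibitor could then equalise the closed sheets while taking open ones further from normal.

So I will first grow both groups to about 80% and to complete closure in parallel, changing seeding but keeping age and drug exposure alike. I will start with duplicate gels in three independent experiments. From root mean square traction under the cells, averaged per gel and then per experiment, I get E = ln(treated/vehicle) at each coverage. I want a confidence interval for E(closed) − E(80%), plus a plot of the four absolute values.

If treated cells pull harder in both states, the titration makes sense. If controls drop while treated cells stay flat, with a tight interval and above noise, the rescue should aim to restore that drop, and "hypercontractile" comes out of the draft. This behaviour is thinly documented and its mechanism unproven, so our own measurements must decide.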